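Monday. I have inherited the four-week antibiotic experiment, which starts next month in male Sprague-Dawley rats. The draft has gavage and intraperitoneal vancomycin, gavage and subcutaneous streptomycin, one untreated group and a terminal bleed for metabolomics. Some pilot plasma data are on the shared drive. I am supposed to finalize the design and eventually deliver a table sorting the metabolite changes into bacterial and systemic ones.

My table depends on whether the injections leave the gut alone, and I cannot assume they do. Poor absorption tells me little about movement into the intestine, and mainly renal clearance leaves room for some. Repeated intraperitoneal vancomycin can pull down secondary bile acids and hippuric acid as oral dosing does. Calling every shared change systemic could therefore hide bacterial effects.

I will write down my predictions now. Hippuric acid should fall in all four arms, most after gavage. Secondary bile acids should fall in both vancomycin arms. Taurine-conjugated primary bile acids should rise after gavage and are my more selective sign of gut exposure, but they could stay flat with injected vancomycin even if bacteria are affected.

First, I need a vehicle group for each route, and bleeds on days 7, 14 and 28 with fixed fasting and clock times. Control cholic acid can vary a thousandfold, dwarfing assay noise, so the pilot variance will set group sizes.

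Second, I will collect feces for drug levels and community profiling, including from injected rats. My predictions rest on sparse evidence, and passage through bile is just a proposed explanation. An unchanged community would not rule out altered metabolism.

Third, I will compute log10(value / same-day untreated median), fit fixed treatment and day effects plus a random rat effect, and contrast each arm with its vehicle.

Fourth comes the decision. I will cluster the responsive metabolites' t-values using Ward's method. If an injected arm sits with the oral arms and several secondary bile acids drop at repeated bleeds, I will not subtract it. Subcutaneous streptomycin may stand apart, but it differs from my other injection in both drug and route, so that would not prove subcutaneous dosing spares the gut.

Fifth, I will order kidney injury markers. Both drugs can damage kidneys, and hippuric acid also needs host glycine conjugation. My table gets an extra column for unresolved changes.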